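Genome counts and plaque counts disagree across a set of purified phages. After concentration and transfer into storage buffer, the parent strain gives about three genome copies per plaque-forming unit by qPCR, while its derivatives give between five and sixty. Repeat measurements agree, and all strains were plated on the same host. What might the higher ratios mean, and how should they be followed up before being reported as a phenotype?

Higher ratios mean fewer plaques per genome, but I'd suspect preparation damage or free DNA before an inherent infectivity defect. Three is normal, five may be no different, and sixty deserves attention. Repeat measurements of one stock only establish assay precision.

First, repeat the qPCR with and without DNase, including a naked DNA control and inactivating the enzyme before opening the capsids. If the gap closes, it came from unpackaged DNA or burst particles. Confirm that the amplicon is unchanged and single copy in every strain.

Next, measure protected genomes and PFU in fresh lysate, after concentration, after buffer exchange and after a week's storage. A rising ratio indicates fragility or aggregation, so try gentler concentration, gradual exchange and buffer with 100 mM salt and 10 mM magnesium. Electron microscopy helps distinguish clumps from damaged particles.

A ratio already high in fresh lysate suggests incomplete assembly, poor adsorption or inefficient plaque formation, even on the same host. Check adsorption rates, and use softer agar to reveal tiny plaques.

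Before claiming a phenotype, compare log ratios from at least three independent preparations made alongside the parent, sequence the derivatives, and show that repair or complementation restores the ratio. Until then, report genome copies per PFU for these preparations.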